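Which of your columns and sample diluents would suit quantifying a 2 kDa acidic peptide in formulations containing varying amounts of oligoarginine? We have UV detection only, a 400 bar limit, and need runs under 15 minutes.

I'd choose an end-capped, high-purity C18, 100 × 4.6 mm, with 2.7 µm superficially porous particles and 120 to 160 Å pores. At 1 mL/min and 40 °C, it should stay comfortably below 400 bar. I can't confirm a particular catalogue item, but this is a standard specification.

Use water and acetonitrile, both with 0.1% TFA to limit oligoarginine tailing. Try 5 to 55% acetonitrile over eight minutes, a one-minute wash at 90%, and four minutes of re-equilibration. Detect at 214 nm, or 280 nm for better selectivity if your peptide contains tryptophan or tyrosine.

For the diluent, start with 10% acetonitrile containing 0.5% TFA. Bringing the sample to pH 2 or below protonates the peptide's carboxylates and loosens its complex with oligoarginine. Use low-binding vials and inject 10 µL. If the peptide precipitates in acid, or is sulfated or phosphorylated and stays bound, try 2 to 4 M guanidine hydrochloride. Always dissociate before filtering or centrifuging, or you may discard complexed peptide.

Check for 95 to 105% recovery at zero, middle and maximum oligoarginine, and inject oligoarginine alone to locate it. Falling recovery calls for a stronger diluent, while overlapping peaks call for a shallower gradient or a phenyl-hexyl column.

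Run a blank after your top standard, since acidic peptides can carry over despite the wash. Protamine can suppress this, possibly by ion pairing. Oligoarginine is unproven, but if you see carryover, try adding 75 µg/mL to every standard and prepared sample. Confirm they stay clear, then recheck with an oligoarginine-only blank.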